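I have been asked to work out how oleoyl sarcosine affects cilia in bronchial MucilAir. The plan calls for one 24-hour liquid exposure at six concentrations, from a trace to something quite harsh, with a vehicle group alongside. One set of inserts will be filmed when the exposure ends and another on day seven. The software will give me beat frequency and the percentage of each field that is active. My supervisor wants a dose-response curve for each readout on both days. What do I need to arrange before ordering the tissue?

Above all, I need a survival measurement from every insert I film. My upper concentrations might kill, and a day of oleoyl sarcosine can leave a large, variable active area in tissue that has lost most of its viability. Frequency falls, and the area collapses within a week, but on day one I could mistake a mostly dead culture for a living one with slow cilia. A minimum active area would not protect me from that.

So on each filming day I will collect medium for lactate dehydrogenase (LDH) release, record the videos, wash, read transepithelial resistance, run resazurin and fix for histology. Viability will be the insert's blank-corrected resazurin signal as a percentage of that day's vehicle mean.

I must read these assays together. Resistance can drop below 200 Ω·cm² in viable MucilAir and recover within a week, so I won't call anything dead on that alone. A viable insert with little active area stays in, because it shows the ciliary impairment I am looking for.

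Before fitting, I will plot frequency and area against viability, one point per insert, and watch the videos from any with poor viability that pass the area threshold. Attached, beating cilia will be reported as survivors in damaged tissue, with more fields filmed where possible. Readings produced by debris, drift or floating cells will be excluded.

If I find such false readings, I will first try removing inserts from both fits when viability is under 50% and LDH or histology confirms damage. That rule is unvalidated and could cost me real beating, so I will compare it with cutoffs of 30% and 70% and with keeping everything. Should too few concentrations remain, I will report the highest with no effect and the lowest with an effect.

The resazurin and LDH reagents go on the same order as the tissue.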